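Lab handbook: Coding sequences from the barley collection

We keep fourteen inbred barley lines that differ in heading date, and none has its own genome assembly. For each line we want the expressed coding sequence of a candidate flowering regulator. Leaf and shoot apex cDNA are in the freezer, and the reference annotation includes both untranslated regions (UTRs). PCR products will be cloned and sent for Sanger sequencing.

1. Search the reference for repeated exons, including many kilobases upstream. Duplicated first exons can splice onto shared downstream exons, giving an inbred line two coding sequences.
2. **Amplify every line with two non-overlapping forward primers from the outset.** Place both in the 5′ UTR, one near the start codon and one farther upstream, and pair each separately with one 3′ UTR primer. Transcripts with different UTRs can amplify so unequally that the primer decides the majority clone.
3. Keep tissues separate and clone all product sizes, because copies can differ in expression and length.
4. Sequence about twelve clones per reaction, and tally reactions separately. Extra clones improve detection but leave bias intact.
5. Group clones by coding and UTR sequence together, because a variant with its own UTR suggests another copy. Check singletons against the other reaction.
6. Accept one sequence if both primers support it and no alternative recurs, apart from splice variants. A divergent copy could still escape both.
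7. Otherwise, sequence the genomic locus and upstream region, assign transcripts to copies or alleles, and report every confirmed form. Clone counts cannot settle the disagreement.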